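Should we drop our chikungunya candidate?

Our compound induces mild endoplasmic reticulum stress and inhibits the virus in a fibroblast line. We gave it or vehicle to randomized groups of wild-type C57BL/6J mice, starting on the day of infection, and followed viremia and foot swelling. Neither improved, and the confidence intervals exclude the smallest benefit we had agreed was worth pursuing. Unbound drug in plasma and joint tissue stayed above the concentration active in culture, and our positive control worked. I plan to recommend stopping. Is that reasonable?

Best answer: Yes, it is.

With a drug that acts on the host, I first ask whether the animals had the pathways it might need. That becomes a problem in strains such as AG129, which lack interferon receptors. Even a compound known as an ER stress inducer may rely on interferon, so it could fail there and still work in a normal host. The evidence for this is limited, but in such a strain I would hold the decision and compare the drug in deficient and wild-type macrophages.

You used wild-type C57BL/6J mice. Their interferon receptors are intact, so missing receptors cannot explain the failure, and you have no reason to run that comparison. Finish the ordinary review.

1. Confirm that the experiment could detect protection. Vehicle animals should show the expected viremia and swelling, and the positive control should reduce disease, as yours did.
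2. Document exposure. Put the unbound plasma and joint concentrations beside the active concentration from culture, covering the whole dosing interval.
3. Estimate the effect. At the planned time point, calculate log10(vehicle titer / treated titer) from the geometric means, with a confidence interval. Analyze swelling with a method that accounts for repeated measurements of each mouse.
4. Compare those intervals with your agreed threshold. This matters most, because a nonsignificant result alone might only reflect too few animals. Your intervals rule out a benefit large enough to interest you.
5. Record tolerability and write up the decision, limiting it to the virus and regimen you tested.

You can report that the compound gave no useful benefit against chikungunya at adequate exposure in immunocompetent mice. Activity in a cell line often fails to carry over to an animal, and you do not have to discover why before moving on. Go ahead and recommend stopping.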